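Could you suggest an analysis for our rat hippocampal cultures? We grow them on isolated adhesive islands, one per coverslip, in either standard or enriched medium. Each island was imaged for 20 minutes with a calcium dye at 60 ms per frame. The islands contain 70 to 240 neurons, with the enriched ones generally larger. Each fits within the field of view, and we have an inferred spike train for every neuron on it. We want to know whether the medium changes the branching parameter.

Use all the neurons on each island and run ordinary multistep regression.

Unequal counts become a concern when a fixed subset of a larger network is observed and its spikes are summed into slow frames. Together, those conditions can pull m downward, and comparisons then call for a common neuron count. Your frames are slow, but you record each isolated network in full. An island of 70 neurons is a complete small network, so the subset condition is absent. Discarding cells to equalise the islands would introduce the very sampling that causes trouble.

1. For each island, add the spikes from all neurons in each frame to obtain A(t).

2. Regress A(t+k) on A(t) at each lag k, and fit the resulting slopes with r_k = b·m^k. Keep the same lag range for all islands, long enough to cover several autocorrelation times, where τ = −60 ms/ln(m).

3. Check that activity is stationary by fitting two alternatives, an exponential plus an offset and a straight line. Drop a recording if the offset cuts the squared residual by more than half, if the two exponential fits give τ values differing by more than twice the smaller, or if the line fits better than the plain exponential. Keep a clearly decaying curve even if its average r_k is not significantly above zero.

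4. Shuffle the frame order and confirm that the slopes collapse to about zero.

5. Compare the media using one m per island, and list any rejected recordings by medium. All your recordings share a frame interval, so no conversion is needed. Report m per 60 ms, alongside τ.

Include island sizes in the report, since network size could be one real route by which the medium affects the dynamics. You have no reason to exclude the small islands on sampling grounds.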